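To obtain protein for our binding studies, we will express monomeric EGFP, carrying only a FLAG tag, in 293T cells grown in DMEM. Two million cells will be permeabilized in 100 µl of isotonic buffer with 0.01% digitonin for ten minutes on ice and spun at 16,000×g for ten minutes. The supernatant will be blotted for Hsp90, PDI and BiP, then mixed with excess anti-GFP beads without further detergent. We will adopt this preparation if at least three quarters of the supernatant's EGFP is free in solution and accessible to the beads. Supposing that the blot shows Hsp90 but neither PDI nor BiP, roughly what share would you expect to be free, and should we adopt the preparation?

The proposal treats a cytosolic marker profile as evidence of a physical state, so the point to examine is whether free and enclosed EGFP could give the same blot. They could. A plasma membrane bleb or shed vesicle carries Hsp90 and EGFP, can lack PDI and BiP, and may survive 16,000×g. Without further detergent, its contents would be hidden from the beads. What matters is whether such material could hold a quarter of the signal.

The two pools have very different origins. Free EGFP comes from the entire cytosol of every permeabilized cell, and a 27 kDa protein diffuses out readily within ten minutes, even on ice. Enclosed EGFP comes from the tiny volume pinched off into vesicles small enough to escape the spin. Cold, isotonic treatment without shearing should generate few of these, and their cholesterol-rich membranes are themselves targets for digitonin. Nothing in this construct directs it to membranes or concentrates it in vesicles.

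The detergent dose is modest, at 10 µg for two million cells, and some cells may remain unopened. Those cells will pellet with their EGFP, however, which lowers yield without lowering the free share of the supernatant. Vesicles could dominate only if release failed almost completely, which is unlikely at this dose and with Hsp90 readily detected.

That leaves soluble protein the beads cannot capture. Monomeric EGFP folds well, has little tendency to aggregate and has no appreciable binding partner in these cells. The short FLAG tag should not mask it, large aggregates will pellet, and excess beads remove capacity as a limitation. Residual digitonin at this concentration should not disturb antibody binding.

I would expect about 95% of the supernatant's EGFP to be free and accessible, and I am confident that the share exceeds three quarters. Adopt the preparation as described.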